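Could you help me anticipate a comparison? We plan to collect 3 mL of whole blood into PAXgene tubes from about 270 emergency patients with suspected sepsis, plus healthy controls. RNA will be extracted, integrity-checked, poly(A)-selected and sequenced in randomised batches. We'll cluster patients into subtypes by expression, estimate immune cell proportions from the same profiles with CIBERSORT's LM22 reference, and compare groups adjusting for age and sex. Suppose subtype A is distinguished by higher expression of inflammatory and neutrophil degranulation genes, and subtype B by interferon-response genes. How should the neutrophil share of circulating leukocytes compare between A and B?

I start with what produces these signatures. Degranulation transcripts such as MMP8, LCN2 and OLFM4 rise when the marrow releases immature neutrophils, which usually accompanies neutrophilia and lymphopenia. An interferon response can occur in many cell types, including neutrophils, and requires no such expansion. That points towards A.

My main concern is that LM22 was built from purified reference cells on microarrays, whereas these are sequenced samples containing activated and immature cells. Platform bias should act broadly alike in both subtypes and largely preserve their order. Errors from cell state won't cancel, because state is part of what separates A from B, and neither randomisation nor age and sex adjustment removes them. Could expression per cell therefore create the whole difference?

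For that, A would need a strong granule programme without any greater neutrophil share, and that programme would have to raise the genes CIBERSORT uses to recognise neutrophils. Yet the fit draws on mature identity genes such as FCGR3B and CXCR2, together with the relative loss of lymphocyte transcripts. Immature cells match that reference less well and may be partly assigned to monocytes, so the error could just as well shrink the gap. Since left shift and neutrophil predominance usually occur together in acute infection, I think a distorted gap is much likelier than an invented one.

I therefore expect A to have the higher neutrophil share, both in the circulation and in the estimates, with overlap between patients and with B probably still above healthy controls. The difference will be much smaller than the fold changes in granule genes. I would take its size in percentage points from the admission differential counts, since deconvolution of the clustering data isn't independent confirmation.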